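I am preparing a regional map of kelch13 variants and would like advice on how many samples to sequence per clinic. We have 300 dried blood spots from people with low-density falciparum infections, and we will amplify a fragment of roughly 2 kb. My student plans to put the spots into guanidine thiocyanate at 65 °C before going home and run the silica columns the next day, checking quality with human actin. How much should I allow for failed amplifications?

Change the incubation before estimating failures. Overnight lysis can leave sparse parasite DNA undetectable while actin improves, so your map could omit the lightest infections. For this long amplicon, shake at 65 °C for two hours and purify immediately. Otherwise, keep the spots dry until morning. Include a low-density parasite spot and a blank in each batch.

Field performance still needs validation, so pilot spots spanning your densities and score them by kelch13 amplification itself. Then divide the number of sequences needed per clinic by that success fraction.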